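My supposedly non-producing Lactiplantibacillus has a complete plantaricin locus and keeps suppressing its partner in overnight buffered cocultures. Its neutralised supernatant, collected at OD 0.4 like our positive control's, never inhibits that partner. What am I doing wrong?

You are probably harvesting too early. Plantaricin production is usually quorum regulated, so OD 0.4 may precede induction, and many strains produce in broth only when another bacterium is present.

- Sample both monoculture and coculture in late exponential phase, early stationary phase and overnight, then neutralise, filter and spot on the partner. Activity only in coculture suggests partner induction.
- Treat active samples with proteinase K. Loss of inhibition supports a bacteriocin.
- If all are negative, the peptide may be dilute or stuck to cells or filters. Extract the cells at pH 2, concentrate, neutralise and use low-binding filters, or try a colony overlay.

Check the final coculture pH too, since Lactiplantibacillus readily overwhelms buffers. If medium matched for pH and lactate suppresses the partner equally, acid is sufficient explanation.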